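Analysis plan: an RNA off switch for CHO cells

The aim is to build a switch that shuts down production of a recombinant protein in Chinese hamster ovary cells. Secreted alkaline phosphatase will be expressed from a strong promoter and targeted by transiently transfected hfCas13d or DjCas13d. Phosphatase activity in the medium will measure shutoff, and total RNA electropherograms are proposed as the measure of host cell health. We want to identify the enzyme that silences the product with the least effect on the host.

The primary ranking measure will be loss of an untargeted mCherry reporter, with RNA-seq as confirmation. Electropherograms are unsuitable for the purpose. In transfected 293FT cells carrying an overexpressed target, DjCas13d shifts hundreds of genes although its rRNA looks undamaged, and it usually appears no worse than hfCas13d, which shifts far fewer. That pattern cannot be taken for granted in hamster cells, so both enzymes will be sequenced to check the reporter's verdict here.

**Transfection.** The enzymes will be supplied at equal plasmid mass, each linked to mCherry by a 2A peptide. Every well will receive the phosphatase plasmid. Each enzyme will be tested in triplicate with a phosphatase guide and with a non-targeting guide.

**Ranking.** Shutoff will be confirmed at 48 hours, and mCherry will be measured by flow cytometry across live single cells. Gating only on bright red cells would hide the loss of interest. Percent retention will be 100 times the targeting signal divided by the same enzyme's non-targeting signal. Full retention will not be required, since hfCas13d also reduces the reporter with some guides.

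**Confirmation.** All twelve cultures will undergo RNA-seq at a depth near 25 million reads. Changed genes will be counted against each enzyme's own control and reported as overall host disturbance, because the counts combine cleavage with the cell's reactions to it.

**Optional dose matching.** To compare shutoff at similar enzyme levels, a 3.5-fold reduction in hfCas13d plasmid will be tried, with filler DNA keeping the total constant and a blot verifying the match. The order of collateral activity at matched levels has not been settled, so it will be measured again if that dose is adopted.

**Decision.** No enzyme will pass or fail on rRNA appearance alone. If both achieve sufficient shutoff, the one with higher mCherry retention will advance. Should sequencing disagree, the switch will be built with the enzyme that sequencing favors.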